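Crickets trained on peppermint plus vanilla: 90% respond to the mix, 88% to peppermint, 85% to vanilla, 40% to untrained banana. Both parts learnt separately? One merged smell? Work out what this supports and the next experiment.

The results show that either component is enough to trigger the response, but they fit both explanations. The crickets could have learnt each part, or learnt one merged smell and generalised to components that resemble it more than banana does.

Scores of 85 to 90% may also hide unequal learning, since even a weakly learnt odour can trigger a yes/no response at training strength. To check, also test both at a common dilution, starting about tenfold below the weaker training concentration. Pilot that level for crickets, confirming in separate animals that each odour can still be learnt alone.

For separate versus merged, I'd try negative patterning: reward peppermint alone and vanilla alone, but never the mixture. Simply adding two separate associations predicts the strongest response to the mix, so responding less to it shows that they can treat it as something distinct. Start with about 30 crickets and six trials per component plus twelve of the mixture, shuffled over two or three days. Test unrewarded in balanced order, varying concentrations so that intensity can't be the cue. Include a plain peppermint versus vanilla discrimination group to make a failure easier to interpret.

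That tests what they can learn. To ask what your original training produced, train on the mix, extinguish peppermint, then test all three against an unextinguished group. Intact vanilla responding favours separate memories, while a general drop suggests a merged or linked one.

Either way, add an unpaired control, since the 40% to banana could be spontaneous attraction.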